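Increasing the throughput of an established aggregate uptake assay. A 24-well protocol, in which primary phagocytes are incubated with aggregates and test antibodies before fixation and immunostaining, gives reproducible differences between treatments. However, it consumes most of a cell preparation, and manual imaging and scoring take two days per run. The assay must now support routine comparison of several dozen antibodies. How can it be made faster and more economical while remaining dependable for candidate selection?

I would move to 96-well optical plates with automated imaging and analysis, keeping the primary cells and established incubation conditions. Preserve cell density per area, which means about one sixth as many cells per well, typically 15,000 to 25,000 in 100 µl. Fill the outer wells with buffer, premix aggregates and antibodies in a separate plate, and transfer by multichannel pipette.

Acquire around nine fields per well at 20x, segment with nuclear and cell stains, and measure integrated aggregate intensity per cell using fixed settings. Directly labelled aggregates shorten staining and prevent test antibodies from masking the detection epitope. A pHrodo label also reduces surface signal but is best read live. Check that labelling preserves antibody binding.

Staining reflects uptake minus degradation, so antibodies that promote clearance can leave cells dimmer, as with tau in microglia. Your system may differ, so before ranking by brightness, test a reference antibody with and without Fc receptor blockade or bafilomycin. If it lowers staining and both reverse this, rank by reduction relative to isotype.

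Before switching, run six to eight known strong, weak and inactive antibodies in both formats and confirm that the ranking holds, especially with a new label. Include no-aggregate, isotype, reference antibody and cytochalasin D controls on every plate, and aliquot one aggregate batch for the whole campaign.

Screen at two concentrations in duplicate, with randomised positions, and normalise to the reference. Confirm the best candidates with full dose responses in three independent preparations.

Without an automated imager, use plate-based flow cytometry, trypsinising to reduce surface-bound material. If cells remain limiting, prescreen in a line with suitable Fc receptors and reserve primary cells for finalists.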